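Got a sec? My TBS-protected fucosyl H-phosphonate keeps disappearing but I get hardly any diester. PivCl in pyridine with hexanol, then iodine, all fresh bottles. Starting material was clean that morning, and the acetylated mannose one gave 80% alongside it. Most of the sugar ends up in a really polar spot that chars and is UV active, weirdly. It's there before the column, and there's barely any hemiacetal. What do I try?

My bet is that the polar spot is the N-fucosyl pyridinium salt. A silylated deoxy sugar ionises very easily, so once the H-phosphonate is activated it can leave and pyridine traps the sugar. That explains the UV activity and lack of hemiacetal, while the acetates protect your mannose from the same fate.

Replace pyridine in both steps with 2,6-lutidine, whose methyl groups hinder attack on the sugar. On 10 to 20 mg, dry down from toluene with a little lutidine, then dissolve in dry lutidine (1 to 2.4 mL per 0.1 mmol) with 4 to 5 equivalents of hexanol. Add 2.5 to 4.5 equivalents of PivCl last, dropwise at room temperature. Allow about a day, but follow it by phosphorus NMR from early on, since your fucose may behave differently. As soon as it has coupled, cool to 0 °C, add 1.5 equivalents of iodine in 50:1 lutidine/water and stir for an hour. Quench with thiosulfate, wash with triethylammonium bicarbonate and keep 1% triethylamine in your column eluent. The diester should appear near -2 ppm, and I'd plan on a modest yield, perhaps 40%.

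To confirm, run positive electrospray on the old crude. The cation should be at m/z 568 if yours is tris-TBS, and the proton NMR should show pyridinium signals at roughly 8 to 9.5 ppm, with an anomeric proton that no longer couples to phosphorus.

On the repeat, take a TLC before PivCl, before iodine and afterwards, drying the plates well since the base absorbs UV. Loss during coupling is likeliest, and calls for a colder activation, provided it still couples. If it only happens with iodine, the intermediate in the oxidation is leaving instead, so dilute with THF and oxidise at -40 °C with the water and base already present. Watch for hemiacetal too, since without pyridine the same cleavage will give different products.

If it still fails, reverse the partners by activating hexyl H-phosphonate with the fucose hemiacetal, or use a phosphoramidite with tert-butyl hydroperoxide oxidation, checking the anomeric ratio either way. If your route allows it, swapping TBS for acetate or benzoate is the most dependable fix.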